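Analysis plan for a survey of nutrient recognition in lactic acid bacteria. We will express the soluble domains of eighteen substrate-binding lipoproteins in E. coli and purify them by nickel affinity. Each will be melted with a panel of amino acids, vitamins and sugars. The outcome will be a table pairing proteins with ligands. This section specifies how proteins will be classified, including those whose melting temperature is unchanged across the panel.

No protein will be classified from a flat first screen. Tight binders of common metabolites can be unresponsive after standard purification but shift by roughly 10 °C after exhaustive dialysis. Support is thin and comes mainly from a Pseudomonas arginine-binding protein, so we treat this as a risk of unknown frequency in our domains.

Every unresponsive protein will undergo four consecutive dialyses with strong agitation and be retested against the full original panel. Both screens will be reported, showing whether the treatment mattered. We will grant no exemption on the grounds that excess ligand should stabilise occupied protein, since dialysis addresses possible contaminants as well as possible host ligand.

Should a conclusion depend on the cause, we will split one preparation between usual and exhaustive dialysis, matching buffer, time and temperature, and melt both with and without ligand. A lower baseline with a new or larger shift would suggest carryover. A new shift with an unchanged baseline would suggest interference.

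Shifts above about 2 °C will be assigned only after calorimetric confirmation. Proteins that stay flat will be listed as unassigned and given a wider panel.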